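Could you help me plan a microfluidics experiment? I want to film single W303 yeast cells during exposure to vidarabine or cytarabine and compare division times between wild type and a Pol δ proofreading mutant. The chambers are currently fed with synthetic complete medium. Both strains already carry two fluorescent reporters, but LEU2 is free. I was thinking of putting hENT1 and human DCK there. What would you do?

I would use that site for DCK and human adenosine kinase, ADK. In a chamber, as on agar, the drugs need an initial phosphorylation that yeast does badly. Deoxycytidine kinase should cover cytarabine but is relatively inefficient with vidarabine, so your design could leave one arm underactivated. With the right feed, foreign transport should be unnecessary.

1. Express ADK from the TEF1 promoter and DCK from the ADH1 promoter in one insert.
2. Correct remaining auxotrophies, then grow and perfuse the cells in defined medium containing no thiamine, adenine, uracil or leucine. Check your nitrogen base, which usually includes thiamine.
3. Confirm by immunoblot that both strains make similar amounts of each kinase, since extra enzyme could masquerade as a replication defect.
4. Titrate from about 10–20 μM, with a kinase-free chamber alongside. Plate doses may not transfer to a chip, so find one that delays the mutant and spares wild type.
5. Run gemcitabine, expecting similar inhibition of both strains.

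Keep hENT1 in reserve for a weak response with good expression.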